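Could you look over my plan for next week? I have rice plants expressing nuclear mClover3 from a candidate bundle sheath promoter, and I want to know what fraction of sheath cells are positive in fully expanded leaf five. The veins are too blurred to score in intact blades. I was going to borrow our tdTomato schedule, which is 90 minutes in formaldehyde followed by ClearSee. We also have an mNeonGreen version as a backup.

Change the fixation, or mClover3 may fade during clearing and positive cells will look negative. Scrape the wet adaxial surface two or three times with a razor. Then vacuum-fix 5 mm pieces for three hours in fresh 4% formaldehyde with 0.1% Silwet L-77, cycling the vacuum five times initially and every 15 minutes thereafter. Wash and clear as planned.

Ninety minutes suits tdTomato, mKOκ and mTurquoise2, but mClover3 needs both changes. Image your backup alive, since neither scraping nor overnight fixation adequately preserves mNeonGreen. This guidance is qualitative, so first compare live and cleared pieces at matched settings and depth.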